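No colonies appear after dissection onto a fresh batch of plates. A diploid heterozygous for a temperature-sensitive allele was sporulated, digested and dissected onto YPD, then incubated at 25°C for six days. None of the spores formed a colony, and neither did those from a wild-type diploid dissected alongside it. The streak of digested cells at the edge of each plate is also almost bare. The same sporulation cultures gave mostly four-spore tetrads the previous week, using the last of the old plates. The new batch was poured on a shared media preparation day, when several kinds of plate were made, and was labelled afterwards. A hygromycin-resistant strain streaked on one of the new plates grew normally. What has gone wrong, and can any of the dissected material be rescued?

The new plates almost certainly contain hygromycin, through either mislabelling or drug added to the wrong flask. The wild-type failure clears your temperature-sensitive allele, and the bare streak shows that even unsporulated diploids cannot grow. Normal growth of the resistant strain shows that the medium is nutritionally fine, but says nothing about whether it is drug-free.

If that strain also carries kanMX or natMX, G418 or clonNAT could equally be responsible. A bad digest is a distant alternative, worth pursuing only if undigested wild type grows on these plates.

The dissected spores are probably lost, because they will have begun germinating and then spent six days in the drug. Your sporulation cultures are the real rescue, as spores keep for weeks at 4°C.

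1. Set the batch aside and tell the others from that media day. Someone may have plain YPD labelled as hygromycin, which would ruin their selections.
2. Streak undigested wild type and the resistant strain on a suspect plate and on trusted YPD, and incubate at 30°C for one to two days. Wild type failing only on the suspect plate confirms the problem. A strain whose only drug marker is hphMX will identify the drug.
3. Meanwhile, digest fresh samples of both sporulation cultures and dissect onto borrowed or newly poured YPD at 25°C. Colonies should appear in three to four days. If the cultures are gone, resporulate the diploid from its stock.
4. If the material is irreplaceable, find the spores under the dissection microscope and move them to good YPD, keeping their tetrad positions. Also wash the edge streak off, rinse the cells and plate them. Expect few survivors, and genotype any that grow. Should your diploid carry a hygromycin marker, half its spores ought to have grown, so suspect one of the other drugs.

For future pours, stripe-code the plates before filling them and test one from each batch with wild type before dissecting.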